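A rule worked out in one setting takes that setting's peculiarities with it. Today's reading concerned the oxidant diamide. Bacteria in liquid recover from a dose that prevents all colonies on agar. Probably the crowded culture consumes the chemical, while lone cells face a continual supply. Anyone copying the liquid dose gets empty plates.

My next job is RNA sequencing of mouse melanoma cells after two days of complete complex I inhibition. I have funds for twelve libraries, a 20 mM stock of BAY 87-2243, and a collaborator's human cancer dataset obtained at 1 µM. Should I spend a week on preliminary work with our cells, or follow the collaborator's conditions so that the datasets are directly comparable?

Copying those conditions would again assume that equal concentrations mean equal effects in different systems. The human cells are my broth and the mouse cells my agar, though only the logic matches. The plates need less chemical, whereas mouse melanoma can need about twenty times more of this drug. I would risk reporting a weak response to partial inhibition as a species difference.

I'll spend the week, because complex I doses don't travel well and comparability requires equal blockade. I'll extend a dilution series to 20 µM or higher and keep the lowest dose leaving essentially no uncoupled respiration. Slower growth won't count as proof. To judge specificity, I'll grow complex I knockouts at that dose for three days with pyruvate and uridine, and proceed if they keep pace with vehicle controls.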